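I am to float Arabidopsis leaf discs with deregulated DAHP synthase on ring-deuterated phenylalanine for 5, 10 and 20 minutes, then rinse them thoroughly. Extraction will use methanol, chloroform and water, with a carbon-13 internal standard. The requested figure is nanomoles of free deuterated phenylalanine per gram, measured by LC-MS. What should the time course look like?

Feeding solution clinging to the discs is the obvious concern, but the rinse deals with that.

What gives me pause is a tissue rich in an unstable precursor of the compound I am measuring. A workup that completes the last chemical step can add to the apparent product. These leaves accumulate arogenate, and a water separation will turn about half of it into phenylalanine.

To mislead me, though, that product must appear at the mass I quantify. The plant makes arogenate from unlabelled material, and the step to phenylalanine does not run backwards. The spurious product will be unlabelled, five mass units below my tracer. Nobody wants an enrichment percentage, so the unlabelled pool never enters my calculation.

I expect the tracer to rise, perhaps levelling off as metabolism catches up with uptake. I will extract with water as planned, quantify the deuterated peak against the carbon-13 standard, and divide by fresh weight.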